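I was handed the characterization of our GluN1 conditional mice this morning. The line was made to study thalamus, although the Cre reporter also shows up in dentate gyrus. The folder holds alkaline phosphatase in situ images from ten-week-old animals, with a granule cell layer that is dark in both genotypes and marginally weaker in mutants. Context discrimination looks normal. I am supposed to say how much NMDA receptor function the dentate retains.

Images like these come from an enzyme depositing color nonlinearly over tightly packed cells, each of which has recombined or escaped on its own. Expressing cells could keep the layer dark even if something like half their neighbors had no receptors, and they might carry the task too. That rough size comes from sparse CA1 evidence, so I cannot assume it for dentate.

I therefore need a verdict on each cell. An average current would leave me unable to tell mosaic loss from uniform weakening.

I'll patch granule cells from several ten-week-old mutants and floxed controls at about −77 mV, with magnesium omitted, 15 µM glycine added and GABA receptors blocked. Slow spontaneous events that withstand 20 µM NBQX and then yield to 50 µM D-AP5 mean positive. Exclusively fast events that NBQX wipes out mean negative. A cell that was silent beforehand tells me nothing, and unless essentially all controls are positive, I won't trust my negatives.

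My answer will be the fraction lacking synaptic NMDA currents, with the mouse count and a binomial interval that allows for cells sharing an animal. Until then, my summary will read "possible substantial mosaic deletion, not tested directly."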